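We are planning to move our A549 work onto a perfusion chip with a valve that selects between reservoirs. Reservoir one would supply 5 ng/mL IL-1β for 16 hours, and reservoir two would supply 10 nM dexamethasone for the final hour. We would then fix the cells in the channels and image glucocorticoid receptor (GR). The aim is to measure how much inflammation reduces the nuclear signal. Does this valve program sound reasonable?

Put 5 ng/mL IL-1β in reservoir two as well. As written, turning the valve flushes the cytokine away just as the steroid arrives.

In ordinary A549 cultures at your doses and times, that switch leaves no clear decrease in nuclear GR. Pretreating and then keeping IL-1β alongside the dexamethasone gives a decrease of about 30%. Your program could therefore suggest that the cytokine does nothing on the chip, when the schedule is responsible.

Feed separate channels for steroid-only, vehicle and cytokine-only controls, using the same flow and valve changes throughout. Score each as 100 × nuclear intensity / nuclear intensity in the steroid-only channel. Record cytoplasmic and total GR too, because IL-1β also lowers the amount of receptor.

Since the expected score of about 70 comes from conventional culture, check it under flow. Your original program can occupy one extra channel in the initial runs, and you can compare it directly with continuous exposure using a confidence interval across runs.

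For the main measurement, supply IL-1β from both reservoirs.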